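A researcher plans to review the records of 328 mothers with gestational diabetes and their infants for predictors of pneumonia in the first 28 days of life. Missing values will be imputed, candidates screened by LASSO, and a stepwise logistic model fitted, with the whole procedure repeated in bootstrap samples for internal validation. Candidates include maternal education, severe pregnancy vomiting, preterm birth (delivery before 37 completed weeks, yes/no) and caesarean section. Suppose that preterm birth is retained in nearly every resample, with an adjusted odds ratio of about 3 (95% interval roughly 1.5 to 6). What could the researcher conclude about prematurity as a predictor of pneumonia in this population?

The step I'd look at first is labelling each infant as preterm or term. Besides simplifying the model, this treats a baby born at 30 weeks like one born at 36, and separates babies born days apart. That loses information, but it generally weakens prediction. A cutoff can exaggerate an association when it is chosen by searching the data, whereas 37 weeks is the standard definition, fixed in advance. The odds ratio is a real comparison between the two groups, averaged over your particular mix of gestational ages.

Recording the outcome has a side effect too. Preterm infants are watched more closely and have more chest films, and respiratory distress syndrome can resemble pneumonia. To account for the whole association, this would have to roughly triple the odds of diagnosis with no true difference. Some inflation is possible, but with consistent diagnostic criteria that much is unlikely, especially as immature lungs and reduced maternal antibody transfer give good reason to expect a real excess.

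Finally, imputation, LASSO and stepwise selection do more than tidy the candidate list. They add uncertainty that the final model's interval may not reflect, and selection tends to inflate surviving coefficients. This matters most for borderline predictors. You repeat the whole procedure in the bootstrap and prematurity survives nearly every time, so a lucky selection is a poor explanation, although the interval may be somewhat narrow.

You can conclude that preterm birth is a stable predictor of neonatal pneumonia among these infants of mothers with gestational diabetes, carrying about three times the odds after adjustment for the other retained variables. The size is imprecise, at roughly 1.5 to 6, and the result establishes neither causation nor a jump in risk at 37 weeks. Modelling gestational age continuously might sharpen prediction, and use elsewhere would need external validation, but the finding stands.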